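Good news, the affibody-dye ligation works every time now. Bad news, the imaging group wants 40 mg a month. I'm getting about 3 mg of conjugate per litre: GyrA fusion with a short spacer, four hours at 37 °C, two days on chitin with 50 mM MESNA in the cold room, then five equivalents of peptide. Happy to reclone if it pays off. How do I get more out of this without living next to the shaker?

I'd start with denser cultures and warmer cleavage, neither of which needs recloning. Use rich autoinduction medium, 500 mL per 2.5 litre baffled flask, for four hours at 37 °C and then about 20 hours at 20 °C. That usually gives several times the biomass of a short LB induction. At 10 mg per litre, one four-litre batch would cover the month.

Scale up the chitin too, allowing roughly 1 mL per 2 mg of fusion, and cleave with 100 to 200 mM MESNA at pH 7 to 7.5, overnight at room temperature.

On the first run, put the pellet, flow-through, eluate and boiled spent beads on a gel. Insoluble fusion calls for cooler expression, and fusion in the flow-through for more resin. Reclone only if precursor persists on the beads or the lysate already contains much free intein. Then compare a few residues just before the intein, such as tyrosine for faster cleavage or glycine for less premature loss, with alanine as a backup. Glycine can release well with 200 mM MESNA, but its performance varies between constructs, so recheck the lysate and beads in a small prep. If resin volume becomes the nuisance, a His tag after the intein lets you use much higher capacity nickel resin.

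Keep the ligation chemistry, but test two equivalents of peptide with thioester near 0.5 to 1 mM (use a 3K concentrator), since dye will dominate your costs. Thioester stored at pH 6 and −80 °C should let you grow quarterly.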